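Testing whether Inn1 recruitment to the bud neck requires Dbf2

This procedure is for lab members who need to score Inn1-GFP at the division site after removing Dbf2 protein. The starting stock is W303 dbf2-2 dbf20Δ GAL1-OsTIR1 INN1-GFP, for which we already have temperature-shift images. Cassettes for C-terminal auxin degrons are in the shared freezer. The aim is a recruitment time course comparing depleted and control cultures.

Most people would tag the stock directly, then try a smaller tag when that fails. Both 1×miniAID and 3×miniAID are lethal on dbf2-2 in this background, even uninduced.

1. Introduce CDC14-TAB6-1 and sequence it before tagging. This dominant allele loosens Cdc14 anchoring in the nucleolus, partly replacing Dbf2 function and keeping tagged cells alive.
2. Integrate 3×miniAID-kanMX on YPD with G418 at 25°C. Recheck the temperature-sensitive mutations, because recombination can remove them.
3. Spot clones and parent at 30°C on YPD and on 2% raffinose, 1% galactose plates with and without 0.1–0.25 mM auxin. Keep clones that fail only on galactose plus auxin, since this shows that the switch works.
4. Time depletion by western blot, because stalled growth does not prove that the protein is gone.
5. Image identically treated, untagged bypass cells at matching cell-cycle stages. Cdc14 can influence Inn1, so confirm that the bypass does not mask your readout. The old images cannot serve as controls.
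6. Track budding, DNA content and lysis, because depleted cells can rebud and distort recruitment counts.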